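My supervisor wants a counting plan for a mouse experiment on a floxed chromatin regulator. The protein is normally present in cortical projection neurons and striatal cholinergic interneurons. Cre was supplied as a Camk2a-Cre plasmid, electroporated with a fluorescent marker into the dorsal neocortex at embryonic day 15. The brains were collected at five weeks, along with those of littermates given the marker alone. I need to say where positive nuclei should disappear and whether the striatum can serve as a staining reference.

The name Camk2a-Cre makes me check how the recombinase got into these animals. When it is inherited as the BAC iCre transgene, every cell carries it, and roughly four fifths of striatal cholinergic interneurons end up recombined. A protein distributed like ours would then largely vanish from the striatum.

These mice received a plasmid in dorsal neocortex, however. The progenitors targeted there at that age produce mainly upper-layer projection neurons. Striatal cholinergic cells originate in the ventral telencephalon and do not receive the construct. Whether they could activate its promoter is irrelevant, and any fluorescent cortical axons in the striatum do not imply local deletion.

I will use the ordinary plan. After confirming the position of each electroporated patch, I will score the fraction of marker-positive cortical neurons that retain the protein and compare it with the marker-only littermates, using matched sections and coded slides. I expect loss within the patch and normal numbers of positive nuclei in the striatum, which is a suitable reference for staining quality.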